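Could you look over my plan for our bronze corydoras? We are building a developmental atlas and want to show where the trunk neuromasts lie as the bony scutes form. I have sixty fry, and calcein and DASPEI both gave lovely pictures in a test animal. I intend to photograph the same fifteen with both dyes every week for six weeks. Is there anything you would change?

I would change how often each fry meets DASPEI. In sticklebacks, weekly calcein works, but repeat DASPEI exposures reportedly give undependable neuromast labelling. If your catfish behave similarly, the atlas could show organs arriving late or vanishing when they had simply failed to stain. Your test animal speaks only for a first exposure.

Follow scute growth in ten fry with calcein alone. For neuromasts, double stain five new fry weekly and retire them after imaging. The stickleback recipe is 10 minutes in 0.2% calcein, two washes, and then, one or two days later, 15 minutes in 0.025% DASPEI and a rinse. Confirm that your fry tolerate it. Record scutes and neuromast positions by segment, and arrange the panels by scute development, stating that they show different individuals.

The evidence is slight, varies between labs and may not apply to catfish. Use some spare fry to find out: restain them for all six weeks and compare their counts with those of first-time fry at matching stages. If they agree throughout, following individuals is reasonable.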